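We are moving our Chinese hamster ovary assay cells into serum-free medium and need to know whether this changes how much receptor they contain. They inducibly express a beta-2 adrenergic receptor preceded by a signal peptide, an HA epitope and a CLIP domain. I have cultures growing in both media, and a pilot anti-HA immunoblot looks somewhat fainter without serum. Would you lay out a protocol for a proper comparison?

The most important choice is the primary antibody, and I would use an anti-SNAP antiserum that cross-reacts with CLIP. On constructs arranged like yours, anti-HA can fail to see mature, N-glycosylated receptor despite denaturation, and that form may be most of what is present. Your fainter band could mean either less receptor or a smaller immature share.

1. In each medium, grow parental, uninduced and induced cells. Add a culture exposed to tunicamycin from the start of induction until harvest. Begin at about 6 µM, and check that your hamster cells tolerate it.
2. Extract with 1% Triton X-100, 0.5% deoxycholate and protease inhibitors. Clear the extracts, warm them to 60–65 °C in reducing sample buffer without boiling, and separate them on a 4–12% Bis-Tris gel.
3. Probe duplicate blots with anti-SNAP/CLIP and anti-HA, keeping exposures unsaturated. Retain anti-HA for later work only if it gives the same band pattern.
4. Identify the bands on the anti-SNAP/CLIP membrane. Disregard any found in parental cells. The mature band is the slower one that tunicamycin replaces with a faster, unglycosylated species. If the cells also carry a SNAP-tagged protein, run cells expressing each construct alone to check for overlap.
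5. After background subtraction, compare the media using total receptor = (mature + immature) / loading signal. Also calculate mature / (mature + immature), which shows whether the medium alters processing.
6. Confirm the direction of change by near-saturating radioligand binding to membranes, which counts binding-competent receptor, or with a cell-impermeant CLIP substrate, which reports surface receptor. Bright surface labeling with only an immature band points to an antibody missing the mature form.

The warning rests on qualitative evidence from a different receptor and one HA reagent, so your combination may be unaffected. The duplicate blots will tell you. There is no correction factor to apply to the pilot.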